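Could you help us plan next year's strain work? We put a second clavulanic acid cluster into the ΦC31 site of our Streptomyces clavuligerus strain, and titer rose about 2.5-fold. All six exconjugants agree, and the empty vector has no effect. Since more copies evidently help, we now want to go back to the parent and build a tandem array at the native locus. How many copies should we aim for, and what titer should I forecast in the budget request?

Before choosing a number, build a strain whose only cluster sits at the ΦC31 site. Your forecast assumes that the gain came from having two copies, but you also put a cluster in new surroundings. One relocated copy can sometimes match a two-copy strain. If that happened here, an array at the native locus would leave behind the very thing that helped. Your exconjugants all share the new site, and the empty vector tests only the backbone and site disruption.

1. Delete the native cluster and confirm that production stops. Where feasible, remove everything the construct carries, since leftover regulatory or resistance genes would become duplicated.
2. Integrate the same construct into the deletion strain and the parent. It should be cloned from that parent or sequenced to exclude differences.
3. Verify copy number and position by pulsed-field electrophoresis with Southern blotting and junction sequencing. These vectors can also enter secondary sites.
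4. Ferment several independent clones of each type beside the parent and empty-vector control, and compare whole distributions.
5. Call the empty-vector titer E, the relocated titer R, and the two-copy titer D. Relocation contributes R − E, and keeping the native copy adds D − R.
6. Follow biosynthetic, regulatory and resistance transcripts over time, remembering that higher expression fits either cause.

Let step 5 guide the budget. If R matches E and D exceeds both, dosage is supported and a small array is worth trying, though gains need not stay proportional. If R matches D, your result gives no basis for a per-copy forecast, and you should ask whether precursor supply caps both strains. If R falls between them, probably only part of the gain reflects dosage.

The evidence for position effects in native producers is thin, and labs disagree. Moving your cluster may do nothing, which is why you need the answer in your own strain. Until then, write that copy number, location or both could explain the increase.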